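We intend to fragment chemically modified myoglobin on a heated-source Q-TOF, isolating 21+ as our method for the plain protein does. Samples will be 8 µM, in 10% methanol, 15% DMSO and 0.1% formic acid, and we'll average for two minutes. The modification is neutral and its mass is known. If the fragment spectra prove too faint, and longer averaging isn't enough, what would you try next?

I'd start with the precursor, because it was chosen under conditions your samples don't share. A peak on one side of a distribution is especially sensitive to a change of solvent, since a modest shift the other way can nearly empty it.

Your 21+ ion is on the high-charge side, and the new ingredient is DMSO. You could be isolating very few ions while plenty arrive at higher m/z, and conclude that the modified protein fragments poorly.

One might expect so involatile a solvent to boost 21+. However, about 5–15% DMSO can reduce charge even when acid has already unfolded the protein, by two or three near 15%. The protein probably becomes more compact, though that hasn't been established. Results from other labs are mixed, so check before changing the method.

Turn off isolation and record the whole envelope of plain myoglobin in your exact solvent, at the final source settings. If the effect holds, the strongest peaks should be around 16+ or 17+, near m/z 1060 and 998. Confirm the pattern in a modified sample, and isolate a strong state from that spectrum. Calculate its position as M/z + 1.007, using the heme-free average mass plus your modification, and reoptimise the collision energy for the new charge.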